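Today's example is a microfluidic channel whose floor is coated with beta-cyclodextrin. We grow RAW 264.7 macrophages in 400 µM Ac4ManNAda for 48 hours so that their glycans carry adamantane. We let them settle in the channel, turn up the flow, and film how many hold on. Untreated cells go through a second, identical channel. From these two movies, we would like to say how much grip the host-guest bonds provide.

Run the same labeled batch over a floor without cyclodextrin, and use that as your baseline. Your two movies compare cells in different states, because adamantane labeling activates these macrophages. Expect more CD11b, stronger adhesion to ordinary dishes, and roughly as much CD86 and F-actin as lipopolysaccharide induces. They make no extra nitric oxide, so a Griess assay won't warn you.

Write down two subtractions. Recognition is the fraction of labeled cells retained on cyclodextrin minus the fraction retained on the plain floor. Activation is labeled minus unlabeled retention, both on the plain floor. Preblocking the cyclodextrin with amantadine should erase much of the first difference, although a reversible blocker may leave some.

Then take the reagent apart. With no cyclodextrin present, compare it with vehicle, amantadine and adamantanecarboxylic acid at up to 800 µM, ManNAc at 2 mM, and Ac4ManNAc at 400 µM. If the free tags raise CD86 and F-actin while the sugars don't, suspect the cage. The mechanism is unknown and the evidence covers just this line, so repeat these controls whenever you change cells.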